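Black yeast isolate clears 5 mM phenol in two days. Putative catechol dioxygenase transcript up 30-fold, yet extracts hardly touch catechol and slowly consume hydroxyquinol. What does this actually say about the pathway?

It suggests that phenol is degraded through hydroxyquinol and that your gene may encode a hydroxyquinol 1,2-dioxygenase, but it doesn't establish either. Catechol and hydroxyquinol dioxygenases are close relatives that annotations often confuse, some cleave both substrates well, and induction says nothing about substrate. Hydroxyquinol also autoxidises readily, so slow consumption only counts if it exceeds a boiled-extract control.

I would rank the explanations like this:

- Phenol goes through hydroquinone to hydroxyquinol, which is cleaved to maleylacetate. This route is known in fungi and best fits the substrate preference. Hydroxyquinol could also come from catechol, whose hydroxylation you would miss without added NAD(P)H.
- Catechol is cleaved in the cells, but your extract has little working enzyme. Melanised walls resist breakage, and melanin binds proteins. Freezing extracts or adding Roche cOmplete protease inhibitor, even EDTA-free, can also inactivate a yeast catechol dioxygenase, though yours may tolerate both. Harvest with about half the phenol remaining, bead-beat fresh cells cold, add PVPP, omit EDTA and inhibitor cocktail, and assay that day. If you used a cocktail, lyse half the pellet with it to check. Grind in liquid nitrogen only if breakage is poor.
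- Another enzyme carries the flux, perhaps by cleaving hydroquinone directly, and your gene is merely co-induced. Pursue this if neither activity improves in better extracts.

The quickest test is to give washed phenol-grown and glucose-grown cells about 0.2 mM phenol, catechol or hydroquinone, and follow oxygen uptake or substrate loss. A true intermediate should be used without a lag, and faster by induced cells. Rapid hydroquinone use with little catechol use would favour the hydroquinone branch, although uptake can limit either.

Then repeat the extract assay at pH 6.5 to 7 with 0.1 mM fresh hydroxyquinol. Look for maleylacetate as a band near 245 nm that disappears on acidification, ideally confirmed by LC-MS. Catechol cleavage, best tested near pH 7.5, gives muconate at 260 nm. Inducible maleylacetate reductase activity would strengthen the case against the ordinary catechol route.

If extracts stay weak, express the cDNA in E. coli and compare both substrates, with the same handling precautions. That settles what the enzyme does, while showing that the pathway depends on it takes a knockout. For now, you can write that phenol induces a putative intradiol dioxygenase and that the data are consistent with a hydroxyquinol route without excluding catechol cleavage.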